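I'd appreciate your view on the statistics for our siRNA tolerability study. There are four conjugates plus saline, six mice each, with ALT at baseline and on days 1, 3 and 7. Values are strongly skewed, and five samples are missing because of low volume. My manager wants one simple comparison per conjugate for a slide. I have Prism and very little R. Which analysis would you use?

Fit a mixed-effects model to log-transformed ALT, which handles the skew and keeps mice with missing samples.

1. In Prism, enter log10 values in a Grouped table, with days as rows and one subcolumn per mouse. Leave missing values blank.
2. Choose the repeated-measures mixed model with Geisser-Greenhouse correction.
3. Compare each conjugate with saline using Dunnett's test.

For one comparison each, fit days 1, 3 and 7 only and compare treatment main effects. Back-transform the differences and show fold change over saline with 95% confidence intervals.

Put the full time course, including baseline, beside it, because averaging can hide a brief spike. Check that the missing samples weren't from the sickest mice, and remember that with six per group, nonsignificant doesn't establish safety.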